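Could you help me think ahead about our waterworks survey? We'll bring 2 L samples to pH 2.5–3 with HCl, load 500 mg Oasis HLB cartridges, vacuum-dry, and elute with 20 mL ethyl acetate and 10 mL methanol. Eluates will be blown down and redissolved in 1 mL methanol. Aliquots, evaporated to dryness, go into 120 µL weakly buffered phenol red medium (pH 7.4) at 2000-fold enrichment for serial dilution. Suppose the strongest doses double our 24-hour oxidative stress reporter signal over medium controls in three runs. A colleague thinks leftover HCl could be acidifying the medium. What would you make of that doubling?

The HCl question can be sized by following the acid. Water at pH 2.5–3 holds roughly 1–3 mM free acid, but HLB does not appreciably retain HCl, so nearly all of it runs to waste. If roughly 0.1 mL of water survives vacuum drying, it carries at most about 0.3 µmol into the eluate. The top dose represents 240 mL of sample, or 12% of the extract, giving about 0.3 mM acid in 120 µL even with no further losses. HCl is also volatile, and two evaporations will lower that amount. Even a few millimolar of buffer would absorb what remains.

Natural organic acids deserve separate thought, because they are retained at low pH and do not evaporate. As a rough estimate, recovering 0.2–1 mg of organic carbon per litre would supply 4–20 mM acid groups at 2000-fold enrichment. That could lower the pH of the top wells for organic-rich waters, although the load falls with each dilution. To explain the result, however, the shift would have to persist in the incubator and itself induce the reporter. Acidity is not a dependable activator of this response, and substantial acidification tends to depress protein synthesis and viability. A shift that large would also be visible, since phenol red would turn orange or yellow as the extract dissolved.

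The doubling is therefore most likely a real, modest oxidative stress response to extracted material, and leftover HCl is a very unlikely cause. The colour of the top doses should be noted at reconstitution, and any yellowed extract neutralised and retested. With viable cells and a quiet acidified pure-water extraction blank, the activity can be assigned to the sampled water and reported with the enrichment needed to produce it. The HCl step needs no change.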